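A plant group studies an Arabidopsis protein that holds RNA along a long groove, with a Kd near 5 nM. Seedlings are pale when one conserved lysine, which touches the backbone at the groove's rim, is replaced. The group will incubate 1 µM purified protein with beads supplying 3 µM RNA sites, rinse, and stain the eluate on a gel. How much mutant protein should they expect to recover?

Expect nearly as much as for wild type, because most contacts remain and the reagents are far above Kd. Seedling color is a poor guide, since it reflects everything the lysine does in the plant.

The band begins as complex C, formed from total protein P and total sites R. Mass action gives Kd = (P − C)(R − C)/C. Writing S = P + R + Kd turns this into C² − SC + PR = 0, so

C/P = [S − sqrt(S² − 4PR)]/(2P).

This exceeds 99% at 5 nM and is still about 98% at 50 nM.

During rinsing without rebinding, dC/dt = −koff × C, where koff is the dissociation rate. Recovery after time t is therefore (C/P) × exp(−koff × t). With the first factor near one, a faint band requires much faster dissociation, which losing one rim contact need not cause in a folded protein.

Evidence for this expectation is limited and mixed. Test it by measuring both proteins' association and dissociation rates with biolayer interferometry.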